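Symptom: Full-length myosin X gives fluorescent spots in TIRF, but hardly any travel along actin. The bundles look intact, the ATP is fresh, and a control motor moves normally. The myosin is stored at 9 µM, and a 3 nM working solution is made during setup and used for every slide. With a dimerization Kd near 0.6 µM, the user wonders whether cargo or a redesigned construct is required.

Likely cause: The working solution may have stood too long. The stock is over 80% dimer, whereas equilibrium at 3 nM allows about 1%. After dilution, the fraction falls as f(t) ≈ f_final + (f_stock − f_final)exp(−k_off·t). Kd does not set that rate, so it cannot exclude an early period with plenty of dimers.

Remedy: Stop sharing one working solution between slides. Get the actin attached, the buffer mixed and the microscope focused. Only then dilute from the 9 µM stock, and load immediately. Repeat for each chamber. With 1 mM ATP, film for a few minutes at 5–10 frames per second, which suits runs of about three seconds. Try this before adding cargo or recloning, since the minority of motors that escape autoinhibition is enough.

Confirmation: The dimer lifetime has not been measured, so check the explanation yourself. Score runs per actin length per minute against time since dilution, moving to unbleached fields. Higher counts from fresh dilutions than from the old solution support carryover.

Limits: This remedy cannot rescue a stock too dilute to pair, or dimers that separate before loading finishes.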